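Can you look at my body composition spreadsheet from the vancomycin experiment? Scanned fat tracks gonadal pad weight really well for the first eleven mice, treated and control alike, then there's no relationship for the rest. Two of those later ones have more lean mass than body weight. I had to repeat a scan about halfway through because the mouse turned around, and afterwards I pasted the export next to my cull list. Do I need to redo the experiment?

Probably not. I can't see the spreadsheet here, but this sounds like a one-row offset. The repeated scan probably added a row, pairing every later mouse with its neighbour's results. Lean mass cannot exceed body weight, and a vancomycin effect would not start at mouse twelve.

Working on a copy, try this:

- Count the scans in the original export. You should find one more than you have mice, with two close timestamps around mouse eleven or twelve.
- Exclude the scan where the mouse turned, keep the repeat and note why.
- Match the records by animal ID using XLOOKUP. If IDs weren't entered, use timestamps and your scanning order.
- Check that fat plus lean is slightly below body weight for every mouse and that the relationship with pad weight returns.

If there is no extra row, check whether scan order differed from cull order, or one column was sorted alone. Only reassign scans using your records, never by what improves the correlation. Any you cannot identify can be dropped, and the pad weights still give you a valid comparison.

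Once it is aligned, check that scans and pads agree on the treatment effect. Vancomycin enlarges the caecum, which can bias scans, so favour the pads if they differ.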